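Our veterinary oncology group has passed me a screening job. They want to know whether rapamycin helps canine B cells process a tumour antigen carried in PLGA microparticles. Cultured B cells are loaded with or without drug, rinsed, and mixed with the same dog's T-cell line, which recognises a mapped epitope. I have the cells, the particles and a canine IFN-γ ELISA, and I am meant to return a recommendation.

A quick drug-versus-vehicle result could blame poor processing for a coculture that is simply suppressed. In human B-cell lines, rapamycin can induce autophagy yet reduce IFN-γ after rinsing, even with ready-made epitope and apparently normal viability, uptake and MHC-I. That rests on little evidence, so I will plan for a decline and check it in a canine pilot.

My essential addition is the minimal peptide, tested with vehicle and at every dose. I must titrate it and the particles to comparable, submaximal signals, or surplus peptide could mask the decline.

Each experiment gives two treated-to-vehicle ratios. I will calculate D = ln(particle ratio) − ln(peptide ratio) and test it against zero, assuming general suppression multiplies both equally. If both ratios sink together, I will suspect suppression and test supernatant from rinsed, treated cells on an untreated, peptide-stimulated coculture for carryover. If they diverge, I will check labelled-particle uptake and MHC-I, and try another perturbation, before invoking processing. My recommendation will cover these cultures only, since vaccinated dogs may respond differently.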